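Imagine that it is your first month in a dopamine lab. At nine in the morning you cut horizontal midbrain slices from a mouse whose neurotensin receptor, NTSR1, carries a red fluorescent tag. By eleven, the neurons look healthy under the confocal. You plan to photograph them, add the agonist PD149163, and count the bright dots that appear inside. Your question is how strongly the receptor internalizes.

Now, when did those receptors first meet an agonist? Probably at nine, when the blade made the tissue release its own peptide. By eleven, your "before" picture is partly an "after" picture. It has extra dots and less surface receptor, so the drug looks weaker than it is.

The remedy is to guard the receptors while the slices rest. Put a reversible antagonist, SR48692, into the recovery beaker at one micromolar, and keep it there for the whole holding period. Only at the microscope do you change to plain ACSF. Take the baseline, apply ten micromolar PD149163, and count every fifteen minutes for an hour, comparing each slice with itself. Slices given nothing, or never taken out of antagonist, should show no rise.

Won't some blocker linger? It may, but this much agonist gives a clear response anyway. Measuring potency or onset would be another matter.

Bear in mind that the peptide release is inferred, and the size of the benefit is unknown. Leave the antagonist out of one beaker and compare for yourself.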